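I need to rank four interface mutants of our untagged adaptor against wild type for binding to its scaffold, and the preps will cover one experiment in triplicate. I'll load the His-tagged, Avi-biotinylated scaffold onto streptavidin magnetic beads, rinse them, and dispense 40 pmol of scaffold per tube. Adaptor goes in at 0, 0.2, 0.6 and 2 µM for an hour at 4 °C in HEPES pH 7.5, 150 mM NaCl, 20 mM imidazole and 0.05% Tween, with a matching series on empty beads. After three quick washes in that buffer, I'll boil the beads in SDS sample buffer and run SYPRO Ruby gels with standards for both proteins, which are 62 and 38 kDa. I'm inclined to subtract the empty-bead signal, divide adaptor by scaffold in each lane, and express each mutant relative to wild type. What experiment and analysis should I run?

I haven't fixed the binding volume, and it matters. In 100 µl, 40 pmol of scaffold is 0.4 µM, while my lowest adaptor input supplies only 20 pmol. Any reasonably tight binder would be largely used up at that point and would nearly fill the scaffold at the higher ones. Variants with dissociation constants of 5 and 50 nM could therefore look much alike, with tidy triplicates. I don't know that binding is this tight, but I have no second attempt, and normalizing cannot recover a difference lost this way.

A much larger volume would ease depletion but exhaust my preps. Using much less scaffold has its own cost, because the weakest mutants could sink into background. Nothing I know points to very tight binding, and the tenfold series will show it if it occurs, as curves that coincide and level off early. I would report those variants as unresolved.

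That leaves the denominator. Could the amount of scaffold in a lane depend on which adaptor I added? It is loaded beforehand through biotin and streptavidin, an attachment that is effectively permanent over an hour in the cold, with or without a partner. The His tag holds nothing here, so imidazole cannot release it. In identically boiled samples, differences in scaffold should mainly reflect bead loss and gel loading, which division corrects.

I'll run the experiment as planned, in triplicate, with 40 pmol of scaffold and one binding volume throughout. I'll convert bands to moles, subtract the empty-bead signal, divide adaptor by scaffold, and rank retained binding against wild type at matched concentrations above background and below saturation.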